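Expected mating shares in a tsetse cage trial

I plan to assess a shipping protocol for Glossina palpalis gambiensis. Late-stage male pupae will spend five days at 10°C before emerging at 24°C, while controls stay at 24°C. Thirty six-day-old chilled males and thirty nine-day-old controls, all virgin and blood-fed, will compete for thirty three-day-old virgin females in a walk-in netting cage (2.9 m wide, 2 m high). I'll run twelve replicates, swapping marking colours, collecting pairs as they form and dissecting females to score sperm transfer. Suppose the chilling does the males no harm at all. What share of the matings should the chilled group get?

With thirty males on each side, my first thought is half. But suppose I found a consistent deficit and wrongly blamed the shipping protocol, even though the colour swaps showed nothing and the dissections showed good sperm transfer. What could those checks have missed? Every chilled male is six days old and every control is nine, so age travels with treatment through all twelve replicates.

Would three days matter? Male tsetse mature gradually after emergence, building flight muscle and accessory gland secretions over successive blood meals, and their competitiveness rises through the first week or so. Six-day-old males can inseminate, so the dissections could look perfect. But in a walk-in cage they must reach and seize females ahead of rivals that have had half as long again to feed and develop. With two males per female, that edge counts.

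If an older male were 1.5 times as likely to win a mating, the chilled share would fall to 40%. That seems quite plausible at these ages. With up to 360 matings, my standard error would be about three percentage points at best, so such a deficit could look convincingly like cold damage.

I therefore expect the chilled males to get less than half even if they are unharmed, roughly 35–45%, although the exact share needs measuring. I would use control pupae deposited later, allowing for the delay that chilling causes, so both groups emerge together and receive the same meals. Failing that, I would compete unchilled six-day-old against unchilled nine-day-old males and use that share as my baseline.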